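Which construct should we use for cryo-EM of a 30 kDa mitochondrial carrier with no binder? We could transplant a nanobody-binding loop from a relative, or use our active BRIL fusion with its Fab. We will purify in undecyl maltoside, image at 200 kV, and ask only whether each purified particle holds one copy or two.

Best answer. You would be viewing a small protein by way of a large attachment, and a joint that bends blurs whatever lies beyond it in an average. This is probably why BRIL fusions can give carrier maps too coarse to build, where a grafted loop with its nanobody and an anti-nanobody Fab can show side chains.

That loss matters only when you need detail within the carrier. You need a count, and a Fab that swings is still one Fab.

Use the BRIL fusion. Add Fab in excess, isolate the complex by size exclusion, and freeze it. Then count the Fabs projecting from each micelle, in particles and class averages covering several views.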